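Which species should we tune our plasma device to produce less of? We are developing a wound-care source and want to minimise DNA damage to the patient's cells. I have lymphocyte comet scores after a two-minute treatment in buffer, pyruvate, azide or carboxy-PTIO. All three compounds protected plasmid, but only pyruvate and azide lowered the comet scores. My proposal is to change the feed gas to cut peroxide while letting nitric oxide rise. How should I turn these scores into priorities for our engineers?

First put each scavenger on lymphocytes that receive no plasma. Your decision to let nitric oxide rise depends on that control. Carboxy-PTIO can protect plasmid almost fully yet cause about 60% visually scored damage in lymphocytes on its own, with no further change on exposure. An important species could thus look irrelevant. The evidence is narrow, the mechanism is unknown, and the compound appears harmless or protective in some other cells and assays, so see what happens in yours.

1. Match the real experiment's concentration, embedding, incubation time and temperature. Include each solvent, plain buffer and a positive control. Avoid concentrated DMSO, which injures cells and can dissolve the gel.

2. Where damage exceeds buffer by more than replicate variation, use less compound or a shorter incubation, and verify that plasmid is still protected. Switch scavengers if you cannot satisfy both requirements.

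3. Collect scavenger and matched vehicle scores at zero and several treatment times, in three or more independent experiments, staying below the assay's ceiling. Pyruvate and azide protect less as exposure lengthens, so one time point could distort your priorities.

4. Graph the raw scores. A line that begins high and stays there signals reagent damage. A normal beginning with a reduced slope signals protection. A line matching vehicle throughout signals no protection, and only then are uptake, depletion or an uninvolved target worth investigating.

5. For low, comparable baselines, compute protection as 1 − (S − S₀)/(V − V₀), with S and V the treated scavenger and vehicle scores and S₀ and V₀ the untreated ones. Never apply this to a toxic compound, whose flat line would come out as perfect protection.

6. Support each assignment with a chemically unrelated scavenger or direct measurement, because most scavengers have several targets.

Give the engineers priorities based on the assignments that survive. Meanwhile, tell them that nitric oxide's role in cells is undetermined because reagent damage has not been excluded, and that the plasmid findings apply only to naked DNA. Your present scores do not justify letting it rise.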